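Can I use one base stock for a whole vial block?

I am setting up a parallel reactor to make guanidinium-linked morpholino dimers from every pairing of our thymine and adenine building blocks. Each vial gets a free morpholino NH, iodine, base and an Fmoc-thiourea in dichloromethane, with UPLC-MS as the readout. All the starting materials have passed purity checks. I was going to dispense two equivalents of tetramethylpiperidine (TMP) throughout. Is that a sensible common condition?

One stock is fine, but make it N-ethylmorpholine. Every vial contains a secondary amine, and against such partners even crowded TMP intercepts the carbodiimide that iodine generates. Expect its adducts to be your biggest side products. Holding it to two equivalents does not remove that competition.

N-Ethylmorpholine is tertiary, so it cannot give a lasting guanidine, and using lots increases yield while Fmoc stays on. Dispense amine, iodine, base and lastly thiourea. Start around 10–20 equivalents of base. That range is only a suggestion, so check 5, 10 and 20 on one pairing before filling the block.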